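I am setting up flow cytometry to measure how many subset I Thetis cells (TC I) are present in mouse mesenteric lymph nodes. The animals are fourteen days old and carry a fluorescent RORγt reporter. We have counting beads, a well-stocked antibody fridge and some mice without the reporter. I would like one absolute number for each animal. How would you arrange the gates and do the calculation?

Count all lineage-negative, MHCII-high, NCAM1+ cells as TC I, whatever their reporter signal. This subset has the lowest RORγt expression among Thetis cells, so the customary reporter-positive gate would cost you close to half of them.

1. From live CD45+ singlets, remove cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
2. Discard CXCR6+ events, which include lymphoid tissue inducer cells.
3. Take the MHCII-high population. Back-gating reporter-positive TC I helps you place this boundary.
4. Select NCAM1+ cells against a fluorescence-minus-one control, leaving conventional dendritic cells behind.
5. Multiply the events by beads added over beads acquired, then divide by the fraction of the sample stained.

Now display the reporter within that gate, with its threshold set on a mouse lacking it. Expect half or slightly more to be positive. If nearly all are, look for a stray RORγt gate upstream. Give the total and both reporter fractions for every animal, and validate the gate afresh before moving to other ages, tissues or inflamed nodes.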